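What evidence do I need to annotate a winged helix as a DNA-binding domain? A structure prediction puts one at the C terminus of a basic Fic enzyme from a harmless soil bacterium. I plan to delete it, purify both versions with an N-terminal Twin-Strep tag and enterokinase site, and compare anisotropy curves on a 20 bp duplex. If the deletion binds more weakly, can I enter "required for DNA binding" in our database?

**Best answer:** Not from that pair alone, because the annotation could end up describing your tag.

There is a basic enzyme with a C-terminal helix-turn-helix domain for which exactly this design misleads. The tag you describe weakens its truncation severalfold on short DNA without doing the same to full-length protein. Untagged, the truncation binds 20 bp at least as well as the whole enzyme. Stopping there would also mislead, since full-length protein tightens its binding on longer duplexes and the truncation does not. Your enzyme may differ, and here is how to find out.

1. Prepare both proteins without tags, using the same purification, and make sure that no nucleic acid comes along.
2. Titrate each against 1 nM labelled duplexes of 20, 40 and 60 bp. Calculate Kd(deletion)/Kd(full-length) for every length. These two steps matter most for your annotation.
3. If you want to use tagged measurements, digest half of each preparation with enterokinase and mock-treat the remainder. Verify complete cleavage, then run all four samples on a short and a long duplex. Keep the tagged comparison only if cleavage leaves the ratio the same within error on both. Otherwise use the cleaved pair.
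4. Assay enzyme activity with and without DNA, even if binding looks normal. In the enzyme I mentioned, the truncation binds short DNA well yet is several times slower at DNA-stimulated AMP removal.
5. For evidence from cells, compare both versions as N-terminal fusions and again as C-terminal fusions. Conflicting answers will not tell you which is native.

A defect that vanishes on cleavage does not support your entry. One that persists supports a contribution to binding, although the fold itself remains a prediction. If, for example, it persists only on the longer probes, enter "predicted winged helix; contributes to binding of 40 and 60 bp duplexes".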